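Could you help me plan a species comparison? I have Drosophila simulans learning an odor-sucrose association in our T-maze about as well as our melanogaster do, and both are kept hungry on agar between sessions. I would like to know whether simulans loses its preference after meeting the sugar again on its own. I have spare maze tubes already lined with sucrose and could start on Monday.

In melanogaster, sugar lowers these scores when given in housing-type vials, while maze tubes or an accompanying novel odor leave memory intact. Your spare tubes could therefore make both species look resistant. Three hours after training, give each species five minutes in unscented agar vials lined with dried sucrose paper, alongside plain-paper controls. Return them to sugar-free agar and test three hours later. Keep this arrangement even if you switch to vial training, since context mismatch is not what matters. Transfer to simulans is unproven, so use melanogaster as your positive control.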